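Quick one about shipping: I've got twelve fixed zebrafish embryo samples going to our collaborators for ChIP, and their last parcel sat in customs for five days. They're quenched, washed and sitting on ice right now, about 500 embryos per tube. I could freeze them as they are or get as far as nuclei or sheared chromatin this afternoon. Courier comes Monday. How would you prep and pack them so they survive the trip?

Freeze them as they are, now. Fixed, quenched embryos keep for months at −80°C, and your collaborators can then use their own lysis and shearing conditions. Making nuclei or chromatin adds handling losses and still leaves you needing dry ice.

1. Rinse once in cold PBS with protease inhibitors and transfer to labelled screw-cap tubes. Let the embryos settle or spin gently, about 300 g for a minute, then remove as much liquid as possible.

2. Snap-freeze in liquid nitrogen or on powdered dry ice and store at −80°C until Monday. If the ChIP can spare the material, split each sample before freezing and keep half. Otherwise, consider two shipments, each containing complete replicate sets.

3. On Monday, put the tubes in a prechilled box inside a sealed bag with absorbent material. Bury it in a thick-walled polystyrene shipper with a cardboard outer, filling any spare space and leaving the shipper able to vent.

4. Pack for ten days. Allow roughly 2 to 3 kg of dry ice per day in a good box, so about 25 kg, and order it today. Blocks last longer than pellets. Above all, ask for a service that replenishes dry ice during customs holds.

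5. Have a trained shipper apply the UN1845 and Class 9 markings with the net dry ice weight. Describe the contents as "formaldehyde-fixed, non-viable, non-infectious zebrafish (Danio rerio) embryos for research", with a nominal value. Ask the recipients today about animal material import permits, and get the paperwork to their broker before collection, since missing documents commonly cause holds.

6. Email the tracking number and a sample sheet giving stage, embryo count, fixation conditions and whether chorions and yolk were removed. Ask them to confirm that dry ice remains on arrival and move the tubes straight to −80°C.

If nobody can replenish the ice, hire a liquid nitrogen dry shipper rated for at least two weeks. If the permits aren't ready on Monday, another week in your freezer will do no harm.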